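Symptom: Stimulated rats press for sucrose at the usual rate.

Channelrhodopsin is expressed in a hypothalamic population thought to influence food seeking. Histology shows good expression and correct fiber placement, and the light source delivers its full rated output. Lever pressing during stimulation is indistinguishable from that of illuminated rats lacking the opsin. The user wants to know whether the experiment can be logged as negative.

Logging it now could bury a real effect. Activation can change behavior at low intensity, then lose that effect or reverse it as intensity rises. Adding rats at full output cannot expose either pattern.

Remedy: Hold pulse timing steady and test 1, 5, 20 and 100 percent output in both groups. Plot the opsin-minus-control difference at each level with simultaneous confidence intervals, and test the group-by-intensity interaction. Verify any effective level in new rats. These patterns rest on sparse insect evidence, so mark the result as unresolved until your own series is complete.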